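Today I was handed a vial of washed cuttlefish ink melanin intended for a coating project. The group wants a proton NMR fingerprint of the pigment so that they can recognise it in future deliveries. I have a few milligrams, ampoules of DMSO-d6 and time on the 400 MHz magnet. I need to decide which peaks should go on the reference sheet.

Little will dissolve, so loosely held traces could dominate my first extract without appearing in a blank. Neuromelanin does this: about 5% dissolves, and its aromatic-looking 7.2 ppm peak washes out. Whether ink behaves similarly is something I must test. I will stir 1 mg very slowly in 0.7 mL for 48 hours, unsonicated, centrifuge, and collect roughly 8,000 water-suppressed scans. Then I will extract that pellet three more times, recording identically, and measure diffusion by DOSY. Only persistent peaks go on my sheet, and unusually fast diffusers remain suspect.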